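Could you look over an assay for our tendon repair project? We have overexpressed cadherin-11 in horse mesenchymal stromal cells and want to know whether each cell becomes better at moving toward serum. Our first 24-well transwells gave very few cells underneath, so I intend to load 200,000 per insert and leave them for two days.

Use about 20,000 per insert despite those low counts. Cadherin-11 may make crowded cells hold one another above the filter, so two days could make better movers look worse. Fix at the earliest countable time, checking before you swab that both populations are still mostly single cells. Recover numbers by counting entire membranes and using more inserts. Such reversals are not established for your cells, so include 200,000-cell inserts fixed simultaneously. Divide overexpressor counts by control counts at each density. Should the answers differ, present both, taking the sparse result as your estimate of individual movement.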